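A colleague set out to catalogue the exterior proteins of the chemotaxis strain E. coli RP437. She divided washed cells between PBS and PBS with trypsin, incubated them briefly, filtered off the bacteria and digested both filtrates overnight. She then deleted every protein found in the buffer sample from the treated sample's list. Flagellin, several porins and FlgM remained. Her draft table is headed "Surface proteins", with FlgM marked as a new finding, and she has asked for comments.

The bench work is sound, but the table claims too much. Her subtraction assumes that secreted proteins reach both filtrates equally. In a short buffer incubation, a soluble exported protein such as FlgM can be detectable only when trypsin was present with the cells. Its absence from her control therefore does not show that it sits on the surface.

The essential revision is to return to the unsubtracted lists and label each protein as surface-anchored, secreted or cytoplasmic before making any comparison. Porins and filament flagellin have independent support as surface structures. FlgM belongs under secreted proteins, with the description "protease-dependent recovery".

For the repeat, she should treat washed, mid-log cells with a starting dose of 2 µg/mL trypsin for 15 minutes at 37°C, beside an enzyme-free tube. After removing the cells, she should again give both filtrates fresh trypsin for about 20 hours. That matched digestion argues against undigested FlgM hiding in the control, but it cannot restore protein that never reached the filtrate.

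She should also compare ribosomal proteins and elongation factor Tu across all samples. FlgM that rises with them may have leaked from broken cells, whereas FlgM that varies independently points elsewhere.

The draft should leave the mechanism open, because increased export after flagellar damage, liberation of cell-associated protein and better recovery of peptides are all possible. If she wants to pursue it, three unproven but sensible checks are available. Intact protein added to a control before cell removal would reveal handling losses. Inactivated trypsin would test the need for cleavage. Immunoblots of pellets and supernatants would trace release.

Support for this pattern is limited and is inferred for E. coli from Salmonella, so she should confirm it in fresh cultures. Her identifications establish neither fold changes, new synthesis nor a complete lack of secretion in buffer. Missing peptides likewise cannot show that a domain is buried.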